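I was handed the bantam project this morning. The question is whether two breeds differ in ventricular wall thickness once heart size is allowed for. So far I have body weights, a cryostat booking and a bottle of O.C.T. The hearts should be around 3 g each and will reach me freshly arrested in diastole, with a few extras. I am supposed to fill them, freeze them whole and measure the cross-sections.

My instinct is to match the diastolic arrest with an end-diastolic fill, a little over 0.8 mL. But what does the wall have to survive? It will stiffen in the cold while the medium inside expands. That seems the likely reason why just one stroke volume can burst a right ventricle, so I cannot trust how a heart looks on the bench.

All I really need is a visible cavity, and half a stroke volume should give me that. Stroke volume in millilitres is 0.175 × M^1.05, with heart mass M in grams. At 3 g I get about 0.55 mL, so I will put 0.28 mL into each ventricle, recalculate for every heart and draw back any overshoot.

Nobody has established that half is best, so my extras go first. If I find right wall splits or escaped medium, I will go lower. If a cavity collapses, I will look for a leak before adding more. Both breeds then get the same fraction, and I will report the thicknesses as comparative values that may differ from those in life.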